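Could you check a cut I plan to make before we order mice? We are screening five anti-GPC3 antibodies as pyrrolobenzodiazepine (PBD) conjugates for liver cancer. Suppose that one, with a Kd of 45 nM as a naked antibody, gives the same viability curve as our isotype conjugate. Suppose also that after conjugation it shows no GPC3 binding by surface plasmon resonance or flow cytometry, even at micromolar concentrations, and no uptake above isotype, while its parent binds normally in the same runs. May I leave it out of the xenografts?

Yes, leave it out. There is a case in which an isotype-like viability curve misleads. An anti-GPC3 PBD conjugate that binds moderately and lets go quickly can look inert as a targeting agent in a dish, yet control tumors better than tight binders at low doses. Its targeted killing in culture is most likely buried under the payload's background toxicity. Such a candidate deserves a mouse comparison with the best killer, provided that it binds and internalizes.

Your conjugate would do neither. The 45 nM figure belongs to the parent, and the parent's normal binding in the same runs shows that your assays can detect an antibody of that strength. The material you would inject has no targeted delivery for the viability assay to miss.

Record the failure as loss of binding on conjugation. If you value the parent, you can try another attachment site and assess the product as a new candidate. For this order, drop the nonbinding conjugate and plan the groups around the other four and the isotype control.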